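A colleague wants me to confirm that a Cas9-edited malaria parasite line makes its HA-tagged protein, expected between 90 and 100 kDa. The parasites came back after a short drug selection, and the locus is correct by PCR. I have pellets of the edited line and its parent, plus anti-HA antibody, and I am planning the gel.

My two lanes won't suffice if the plasmid map shows HA on Cas9. Lingering Cas9 can appear at about 168 kDa, with a presumed fragment at about 95 kDa, and both would be missing from the parent. I'd then add stage-matched parasites expressing that Cas9 as their sole HA protein, check that their 168 kDa band shows, and run the gel long. I'll credit the target only with a band neither control has. If bands coincide, I'll need an antibody against the target itself or a clone proven free of Cas9.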